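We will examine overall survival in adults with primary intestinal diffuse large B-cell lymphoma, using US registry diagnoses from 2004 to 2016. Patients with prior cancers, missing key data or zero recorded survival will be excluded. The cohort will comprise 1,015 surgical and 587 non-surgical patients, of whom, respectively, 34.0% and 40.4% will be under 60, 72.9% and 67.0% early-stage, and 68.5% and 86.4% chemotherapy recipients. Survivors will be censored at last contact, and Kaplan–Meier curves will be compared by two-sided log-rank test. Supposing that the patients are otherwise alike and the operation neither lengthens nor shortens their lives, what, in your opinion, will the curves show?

I start from what Kaplan–Meier and log-rank comparisons suit best: trial-like groups that have similar prognoses and whose membership is fixed when the clock starts. A registry guarantees neither, so I need to check both.

Could the recorded differences make surgery look protective? The surgical group has about 6 percentage points more early-stage disease, but also 6 points fewer patients under 60 and 18 points fewer chemotherapy recipients. If I assume, roughly, that advanced stage multiplies mortality by 1.5, older age by 2 and going without chemotherapy by 1.5 to 2, stage gives surgery a 2% edge in hazard, while age costs it 4 to 5% and chemotherapy 7 to 13%. The net hazard ratio is roughly 1.1 to 1.15, against surgery. Tumour site or fitness could matter in real data, but I am taking the patients as otherwise alike. These imbalances therefore won't manufacture a surgical advantage.

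Is membership fixed at diagnosis? Not strictly, because patients must survive until their operation, and anyone who dies waiting counts as non-surgical. That would matter if waits were long and many died during them. In intestinal lymphoma, though, resection often supplies the diagnosis or promptly treats obstruction, bleeding or perforation, so the wait is usually zero to a few weeks. Excluding zero recorded survival also removes the earliest deaths from both groups. I expect only a small remaining bias in favour of surgery, working against the imbalance above.

So I expect the curves to run close together, with no spurious survival advantage for surgery and, if anything, the surgical curve a few percentage points lower. The log-rank test is more likely than not to be non-significant, although a borderline disadvantage is possible at this sample size. If that appears, I'd adjust for age, stage and chemotherapy, and expect it to shrink away.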